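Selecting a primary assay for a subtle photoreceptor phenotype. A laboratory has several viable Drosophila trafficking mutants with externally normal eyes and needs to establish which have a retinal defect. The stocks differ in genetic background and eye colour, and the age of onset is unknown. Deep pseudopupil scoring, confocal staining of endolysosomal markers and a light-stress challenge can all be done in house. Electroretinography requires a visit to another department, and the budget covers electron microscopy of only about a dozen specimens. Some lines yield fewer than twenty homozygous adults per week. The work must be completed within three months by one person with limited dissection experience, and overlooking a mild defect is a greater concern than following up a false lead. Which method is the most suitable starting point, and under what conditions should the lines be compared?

Start with deep pseudopupil scoring, repeated as the flies age under both a daily light cycle and light stress. It requires no dissection and leaves scarce animals alive for other assays. However, it mainly detects disrupted rhabdomere structure or alignment, so a normal result should not be used to clear a line.

1. Establish controls in the first two weeks. Match each line for eye colour, since pigment strongly protects against light damage, and for background where possible. Heterozygous siblings help only if their pigmentation matches and they carry no eye-shape marker. Include a known degeneration mutant, and practise dissections on spare flies.

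2. Collect adults in weekly cohorts, aiming for 15 to 20 per genotype and condition, matched for sex and age. Keep them on the same carotenoid-containing food at 25°C, with half on a 12-hour light, 12-hour dark cycle and half in constant light. Around 1,000 to 2,000 lux at the vials is a reasonable pilot, reduced if matched controls deteriorate. Check vial temperature and rotate positions.

3. Score blind at one or two days old, then twice weekly under stress and weekly otherwise, to about 30 days. Record the pseudopupil as sharp, diffuse or absent, and compare each line with its own control, because visibility varies with pigment.

4. Book one or two electroretinography sessions around weeks six to eight for all lines, including apparent negatives. About eight to ten aged flies per genotype can reveal functional defects in structurally normal eyes. Stain siblings with phalloidin and antibodies to Rh1, Rab7 and the lysosomal marker Arl8 to catch trafficking defects that spare both structure and function. Include the cycling group, since constant light can cluster lysosomes in controls too and mask a difference. Room light reveals some defects but may miss others, so retry negatives after five to ten days of cycling at 2,100 to 2,500 lux. That suits white-eyed flies with a mild crumbs allele and needs piloting for your lines. Some mutants degenerate within days even at half that brightness, so shorten or dim the exposure for staining if rhabdomeres deteriorate.

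5. Reserve electron microscopy for the strongest or most ambiguous candidates, for example three flies each from two mutants and their two controls. Submit by week eight or nine to allow processing time.

If the pseudopupil cannot be read reliably in a pale-eyed line, use phalloidin staining as its primary assay. Retest positives with dark-reared siblings to establish light dependence, and confirm the gene responsible with a deficiency, second allele or rescue.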